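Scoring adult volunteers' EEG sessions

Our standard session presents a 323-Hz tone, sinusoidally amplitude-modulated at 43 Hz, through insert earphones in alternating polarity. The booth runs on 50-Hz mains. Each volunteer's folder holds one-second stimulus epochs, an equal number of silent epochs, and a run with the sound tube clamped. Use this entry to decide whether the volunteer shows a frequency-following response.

1. Fix the targets at 280, 323 and 366 Hz before viewing data. Modulation creates sidebands 43 Hz either side of the carrier, and testing 323 Hz alone misses the occasional healthy person detectable only at a sideband.
2. Discard targets on mains harmonics, because hum mimics responses. All three survive here.
3. Subtract the two polarity averages, since adding cancels these targets. Transform the unpadded second so that each falls on one bin.
4. Divide each target's power by the mean of 20 nearby bins. Omit mains harmonics and other response frequencies, which would inflate the noise estimate.
5. Score a response if **any** ratio exceeds 4.54, for every volunteer alike. This F(2, 40) threshold uses 0.05/3 to allow for three tests.
6. Repeat on the silent and clamped recordings to check false positives and leakage, which also contains sidebands.
7. Log the passing frequencies, because how often only a sideband passes is poorly established. If none passes, review noise and trial count, then enter "not detected." This does not establish impairment.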